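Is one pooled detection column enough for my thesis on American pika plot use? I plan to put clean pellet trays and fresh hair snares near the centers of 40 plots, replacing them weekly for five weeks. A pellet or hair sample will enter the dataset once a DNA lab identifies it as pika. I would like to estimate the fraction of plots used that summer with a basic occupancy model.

Yes. Pooling hides something important when pika records include uncertain evidence, such as calls of doubtful origin or scat aged by eye. In those surveys, modeling false detections by sign reduces estimated initial occupancy by about a quarter.

Your collectors start clean each week, so the samples are current. They sit inside the plots, and the lab independently confirms the species. Ignoring false positives is therefore correct. Mark a week positive whenever either collector yields a confirmed sample, and run the basic model on those five-week histories.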